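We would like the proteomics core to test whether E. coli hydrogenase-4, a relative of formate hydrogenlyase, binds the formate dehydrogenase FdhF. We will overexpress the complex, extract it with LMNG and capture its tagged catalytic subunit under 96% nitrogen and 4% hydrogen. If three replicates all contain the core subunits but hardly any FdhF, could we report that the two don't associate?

Not yet, because your negative would be measured only after extraction and washing. These steps can shed a loosely bound passenger just as reproducibly as they recover the core. When the kinase aPKC is isolated on beads with its substrate, it probably loses bound ADP, and its regulators then look unimportant.

FdhF could be your lost passenger, and I would suspect the gas, since hydrogen can reduce a hydrogenase and perhaps alter its contacts. You might reject a real interaction.

Formate hydrogenlyase itself stays active when purified under hydrogen but loses nearly all FdhF. In air it keeps some, despite damage to its [NiFe] site. We don't know whether hydrogenase-4 does likewise. Please divide one harvest, purify half in air and half in the chamber with identical lysis and buffers, and include untagged controls. We will compare FdhF relative to the tagged subunit. Specific enrichment in air would support an association, and you should then study the contact in that material.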